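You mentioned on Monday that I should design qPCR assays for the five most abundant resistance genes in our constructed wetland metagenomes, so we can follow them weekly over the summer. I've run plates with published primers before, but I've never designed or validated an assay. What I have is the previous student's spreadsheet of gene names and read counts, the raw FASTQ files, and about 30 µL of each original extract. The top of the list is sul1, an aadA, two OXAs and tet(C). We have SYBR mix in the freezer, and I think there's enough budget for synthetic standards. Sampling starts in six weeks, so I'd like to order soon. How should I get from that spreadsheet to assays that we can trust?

Start with published assays, check them against your reads, and design only where they fail. There are well-used primers for sul1, tet(C) and common aadA and OXA groups.

This week, establish which sequences you actually have. Map the trimmed FASTQs to a current ResFinder database clustered at about 90% identity, confirm the ranking, and take a consensus for each evenly covered target. Take most care with aadA and the OXAs, because those names cover diverse sequences. Your two OXAs could be unrelated genes or one gene split between similar references, including partial copies with their own names. In CARD v3.1.4, for example, OXA-33 and OXA-140 are shortened duplicates of OXA-4, so hits to both suggest that allele rather than the family's better-known OXA-1. Align the references behind the student's two names against their family, and merge any partial entry with the full-length allele that contains it. Confirm the complete gene by assembling a sample rich in it before ordering its standard. If the two rows are one gene, one assay covers both and you have room for another target.

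Align candidate primers to each consensus, rejecting those with mismatches in the last five bases at the 3′ end. Where needed, use Primer-BLAST, aiming for 80 to 180 bp products, 18 to 24 base primers, 40 to 60% GC and melting temperatures near 60 °C. By week two, order two pairs per target, a 16S pair for normalisation, and synthetic fragments covering the amplicons with some flanking sequence.

While they ship, extract fresh wetland material for optimisation, saving the originals. In weeks three and four, start with 300 nM primers and 2 µL template in 20 µL, and try annealing from 56 to 64 °C. Run triplicate tenfold standards from ten million copies down to ten, diluted with carrier. Look for 90 to 110% efficiency, R² of at least 0.98, one melt peak and clean no-template controls, although late 16S background is normal. Confirm a wetland product by gel and Sanger sequencing.

Then set your quantification limit using about ten replicates of the low standards. Test inhibition too: a tenfold sample dilution should add about 3.3 cycles, and a smaller shift calls for dilution or cleanup. Finally, check the original extracts for broad agreement with the metagenomes.

That leaves two weeks to replace a failed pair, or switch to a probe if specificity remains poor. Keep concentrated standards away from your setup bench, since they easily contaminate a whole season.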